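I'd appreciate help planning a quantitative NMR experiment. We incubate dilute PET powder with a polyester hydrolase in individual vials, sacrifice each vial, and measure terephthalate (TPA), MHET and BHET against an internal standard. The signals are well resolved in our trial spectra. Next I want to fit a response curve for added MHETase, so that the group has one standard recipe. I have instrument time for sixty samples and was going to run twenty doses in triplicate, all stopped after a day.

Spend those sixty samples on five doses at four times, in triplicate. There may be no single response curve to fit. Free MHETase can inhibit depolymerization early, even when scarce, whereas its protection against MHET inhibition takes time to matter. A curve that slopes downward at 24 hours can have a peak in the middle by about 48.

First, keep hydrolase and solids at your working levels, and use MHETase-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1. Stop vials at 12, 24, 36 and 48 hours. Leave spares incubating in case the gaps are still narrowing.

Second, turn the integrals into moles per vial and total the three products. Conversion equals that total times 192.2 g/mol over the PET mass weighed in. Purity equals TPA over the total, and multiplying the two gives TPA yield. Report all three, since a cleaner spectrum can accompany less digestion.

Third, divide every conversion by that of the zero-dose vials stopped with it. Values under one reveal net interference. Write the recipe for a stated harvest time and validate it with another ratio series.

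Fourth, book a session for two controls. Catalytically dead MHETase tests whether the protein itself interferes. A realistic MHET spike into hydrolase-only vials, subtracted from the final products, shows how much inhibition there is to remove.

Finally, if the group needs fast digests, compare fused enzymes with the hydrolase alone at equal molarity. Vary linker and domain order, including MHETase at the N-terminus with 20–36 flexible residues, and prefer models that leave the hydrolase cleft uncovered. Perhaps only a minority will help. Follow them to the end, because a quick but fragile MHETase can fade.

Experience elsewhere is mixed, so let your own vials decide whether this pattern applies. Measure again if you change enzymes or move to high solids, where more MHET builds up.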